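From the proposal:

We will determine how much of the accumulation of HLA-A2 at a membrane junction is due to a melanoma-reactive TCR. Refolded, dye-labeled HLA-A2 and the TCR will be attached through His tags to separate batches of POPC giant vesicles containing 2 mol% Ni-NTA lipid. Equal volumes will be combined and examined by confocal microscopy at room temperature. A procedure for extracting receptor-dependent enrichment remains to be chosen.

Reviewer's comment: Whatever procedure you choose will need a value for "no receptor", and it is tempting to supply that by assuming an even coat. Anchored proteins don't always oblige. Some concentrate wherever two coated membranes touch, probably because interactions that are negligible singly become effective in an aligned array.

Your mixture will contain HLA–HLA junctions as well as the intended ones. Pooling them could exaggerate the TCR's contribution, or give an inactive TCR an apparent effect.

Please state that refolded, labeled class I peptide-MHC can cause adhesion and enrichment without a receptor, and measure this for each preparation. Image each protein alone at the final loading, starting from 1.25–2.5 pmol per roughly 1.6 µg lipid in 200 µl for 30 minutes. Include CD2 alone as a negative control, and CD2 with CD58 as a positive. Report background-subtracted contact intensity divided by the sum of the two free membranes, over at least three preparations. Give the TCR vesicles a distinguishing label, and present HLA–TCR contacts separately from the HLA–HLA baseline.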